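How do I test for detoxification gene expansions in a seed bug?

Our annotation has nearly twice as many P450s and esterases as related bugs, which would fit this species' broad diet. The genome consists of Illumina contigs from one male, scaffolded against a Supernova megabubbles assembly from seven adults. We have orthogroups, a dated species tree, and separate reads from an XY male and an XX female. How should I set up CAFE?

Hold off on CAFE, because it will take your gene counts at face value. Your guide contains both haplotypes of phased regions, and scaffolding can turn them into separate loci even when the contigs are clean. I would expect many or most complete BUSCOs to be falsely doubled, along with your P450s. The magnitude is poorly established across pipelines, so measure yours.

1. Run BUSCO on the contigs, guide and every later version. A jump after scaffolding, mainly in pairs, suggests alleles.
2. Run it on your proteins with one isoform per locus. The annotation can be much more duplicated than genome mode reports.
3. Compare assembly length, dropping scaffolds below 250 bp, with a k-mer estimate from one bug. Pooled reads break the diploid model, and agreement with flow cytometry is no validation.
4. Classify BUSCOs as duplicated or single-copy in your current genome. Map raw reads to a nonredundant assembly, such as your original contigs if they pass these checks. Get mean depth per gene, both including and excluding mapping quality zero.
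5. Calculate R = median depth of the duplicated class / median depth of the single-copy class. R near one means artifacts, whereas R near two supports true duplicates collapsed in the smaller assembly. Compare the distributions with a one-sided Kolmogorov-Smirnov test.
6. As a sensitivity control, verify that X-to-autosome depth is about 0.5 in the male and 1 in the female.

If the copies are artifacts, the essential fix is a new guide. Sequence one bug, export as pseudohap2, and take one pseudo-haplotype. Check it for duplicated BUSCOs, half-depth regions and excess length, then run Purge Haplotigs and recheck if alleles remain. Rescaffold, reannotate and rebuild the orthogroups, keeping duplicates that depth supports. Those are the counts to give CAFE.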